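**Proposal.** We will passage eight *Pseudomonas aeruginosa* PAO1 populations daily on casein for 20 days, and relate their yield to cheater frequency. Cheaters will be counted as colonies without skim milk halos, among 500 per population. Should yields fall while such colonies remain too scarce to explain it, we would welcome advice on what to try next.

**Review.** Undersampling is the usual worry, but 500 colonies would hardly miss a common class. My concern is that a partial indicator represents a whole function, and indicators can survive the failure of steps that they never test. Algae kept in darkness, for instance, can retain a healthy fluorescence ratio with no measurable photosynthetic electron flow. Here the halo mainly reports the endoprotease LasB, while growth on casein also needs a secreted aminopeptidase. The authors could undercount cheaters and wrongly dismiss cheating.

Mutants in rpoS clear milk normally, exploit others' aminopeptidase, and can make up a quarter of a population. I recommend replicating all isolates onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source, beside wild-type, lasR and rpoS controls. After 24 hours at 37°C, provisionally count halo formers with marginal or no growth as cheaters. Validate every class, cooperators included, by growth alone on casein and 1:99 competition against a cooperator.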